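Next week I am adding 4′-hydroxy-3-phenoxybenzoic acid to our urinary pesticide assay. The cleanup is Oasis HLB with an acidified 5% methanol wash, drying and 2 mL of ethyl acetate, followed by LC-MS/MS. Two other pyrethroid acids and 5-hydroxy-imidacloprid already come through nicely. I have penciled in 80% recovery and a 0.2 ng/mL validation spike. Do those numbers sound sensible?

Plan on about 10% until you measure it. HLB can lose this phenolic acid almost entirely under those conditions, even when related acids behave. Bond Elut Plexa may recover nearly all of it but sacrifice most of your 5-hydroxy-imidacloprid. These expectations rest on little data, so try both cartridges with every analyte. On each, run blanks and six pooled urine aliquots, spiking three before extraction and three after. Divide the mean areas, before by after, to get recovery. Settle the sorbent or eluent before choosing your spike, because spiking higher cannot rescue real samples.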